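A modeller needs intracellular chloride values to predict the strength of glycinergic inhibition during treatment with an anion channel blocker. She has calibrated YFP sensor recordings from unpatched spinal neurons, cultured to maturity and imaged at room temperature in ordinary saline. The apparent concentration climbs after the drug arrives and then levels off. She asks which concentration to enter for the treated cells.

These neurons were unpatched, so the blocker could change their voltage. Passive flux stops when Vm = 59 log10([Cl]in/[Cl]out), in millivolts. Rearranging gives [Cl]in = [Cl]out × 10^(Vm/59). Depolarizing by 10 mV therefore multiplies equilibrium chloride by about 1.5, and unblocked routes can supply it.

Acid also dims YFP, but influx needs external chloride. Repeat the treatment in 8 mM chloride, substituting gluconate and monitoring pH, and measure voltage in current clamp. If the climb disappears, model the higher concentration with the treated voltage. If it persists, investigate pH or optical interference first.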